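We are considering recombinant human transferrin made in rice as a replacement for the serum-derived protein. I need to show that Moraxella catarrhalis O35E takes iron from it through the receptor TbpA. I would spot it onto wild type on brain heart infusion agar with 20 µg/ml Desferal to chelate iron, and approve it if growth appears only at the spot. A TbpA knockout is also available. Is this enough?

Bring in the knockout and let it determine the Desferal level. With purified human transferrin on this agar, O35E lacking TbpA matches wild type at 20 µg/ml despite having no lawn, and fails at 30–50. If the rice product also feeds the knockout, your test would approve it without demonstrating receptor use.

A new preparation could need a different range. Spread the strains separately on 10, 20, 30, 40 and 50 µg/ml, and spot protein and buffer. Approve the product once you find a concentration where wild type thrives on protein alone and the knockout fails.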